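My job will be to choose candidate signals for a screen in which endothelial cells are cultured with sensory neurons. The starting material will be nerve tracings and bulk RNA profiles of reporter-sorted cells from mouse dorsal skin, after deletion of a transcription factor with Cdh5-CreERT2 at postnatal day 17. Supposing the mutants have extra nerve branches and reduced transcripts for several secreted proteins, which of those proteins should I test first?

Before ranking anything, I need to know that endothelium is the right cell to put in the dish. This driver also recombines in perineurium, so the extra branches could originate in the nerve's own casing. Around a seventh of a reporter-only sort will be perineurial, too. My best-looking candidate could be something vessels never make.

For now I will write "Cdh5-expressing cells" as the source of the phenotype. I will request single-cell profiles of the sort, separating endothelium from Pecam1-negative cells with Krt19, Slc2a1, Itgb4 and Perp. That will place each candidate in a cell type. I also need to establish whether the casing cells, or any labeled Schwann or mural cells, express and lose the transcription factor.

If none does, I can go ahead and rank the endothelial candidates. If any does, the screen should wait for a knockout using an endothelial driver shown to spare those cells. Should the extra branches appear there, I will start with the most clearly reduced endothelial signals. Otherwise, I will test perineurial deletion before ordering screening reagents.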